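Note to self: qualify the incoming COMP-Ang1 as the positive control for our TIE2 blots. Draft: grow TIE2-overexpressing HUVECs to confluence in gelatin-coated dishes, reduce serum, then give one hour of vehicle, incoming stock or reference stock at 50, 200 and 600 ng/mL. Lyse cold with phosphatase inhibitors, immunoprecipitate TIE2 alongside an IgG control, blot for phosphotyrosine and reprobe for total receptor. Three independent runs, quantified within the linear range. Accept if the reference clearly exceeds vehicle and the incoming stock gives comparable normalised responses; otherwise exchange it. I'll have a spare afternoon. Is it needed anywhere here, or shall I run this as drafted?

The first place the COMP-Ang1 could go missing is on tube walls or the gelatin coating, particularly at 50 ng/mL in reduced serum. Both stocks meet the same surfaces, though, and the doses span twelvefold, so modest adsorption is unlikely to distort the comparison. If the incoming protein has aggregated or degraded in transit, any resulting loss of activity is what you are trying to detect. A gel or protein assay would tell you less about that than the cells will.

Once the ligand clusters TIE2, the activated receptor can be dephosphorylated, internalised or degraded, and one hour may fall after the peak. Overexpression could also raise phosphorylation without any ligand. Either would narrow your window, but you already require the reference to clearly exceed vehicle, so neither could quietly pass a dead stock. If the reference itself failed, the run would simply say nothing about the new material. A time course might find a larger signal, but qualification only needs a clear one. Saturation could hide a weak batch at 600 ng/mL, which is why having 50 and 200 alongside it matters.

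At lysis, the phosphate could be stripped off, and cold handling with inhibitors covers that. Some receptor may stay in the insoluble pellet or escape the beads, but both stocks go through the same extraction, and reprobing for total TIE2 corrects for unequal recovery. The IgG control shows whether phosphoproteins are sticking nonspecifically, while the reprobe locates the receptor band. At the last step, staying within the linear range keeps a real difference from being flattened, and three independent runs keep one odd transfer from deciding the matter.

That would not give you a precise potency value, but you only need to know whether this stock works like the reference in your own blot, and the remedy for a poor result is just an exchange. I can't see an extra experiment that would change that decision. Run it as drafted and keep the afternoon.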